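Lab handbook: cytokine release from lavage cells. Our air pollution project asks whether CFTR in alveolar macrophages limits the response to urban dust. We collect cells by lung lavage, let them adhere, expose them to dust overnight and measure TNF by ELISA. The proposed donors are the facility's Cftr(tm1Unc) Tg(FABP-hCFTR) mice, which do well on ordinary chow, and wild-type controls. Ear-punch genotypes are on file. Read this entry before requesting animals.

The Tg(FABP-hCFTR) in the strain name is a human CFTR transgene that rescues the gut. Despite its intestinal promoter, it is expressed in marrow-derived macrophages and reportedly in alveolar ones. A normal dust response therefore cannot show that CFTR is dispensable.

1. Request donors without the transgene. This matters most, because extra animals or transgene-matched controls still leave CFTR in both groups. Use null, F508del or G551D mice with wild-type littermates, checking that the line is not gut-corrected. If intestinal obstruction prevents this, use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency.

2. Test DNase-treated RNA from the macrophages themselves. Run a mouse-specific RT-qPCR targeting the disrupted region and another detecting human CFTR, since genotyping and mouse primers can miss transgene expression.

3. Include wild-type macrophages and CFTR-expressing human epithelial cells to show that both assays work. Add reactions without reverse transcriptase to reveal contaminating DNA.

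4. Interpret the assays together. If you must use cross-species primers, a signal with those but none with mouse-specific primers suggests the transgene. Sequence the product to exclude leftover mouse transcript.

5. Estimate abundance as 2^(−ΔΔCt). Here ΔCt is CFTR Ct minus reference gene Ct, and ΔΔCt is mutant ΔCt minus wild-type ΔCt. Both species must amplify with similar efficiency, or the ratio will mislead.

6. Check protein with an antibody recognizing both species, ideally using transgene-free null cells to identify background. Point mutants can retain RNA and protein, so confirm their defect functionally.

7. Label any earlier gut-corrected data as coming from cells lacking mouse Cftr but probably expressing human CFTR. Repeat that work in verified deficient cells before drawing conclusions.

Whether the transgene restores macrophage function remains unproven. The strain may still serve other projects if the cells studied are shown to lack CFTR.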